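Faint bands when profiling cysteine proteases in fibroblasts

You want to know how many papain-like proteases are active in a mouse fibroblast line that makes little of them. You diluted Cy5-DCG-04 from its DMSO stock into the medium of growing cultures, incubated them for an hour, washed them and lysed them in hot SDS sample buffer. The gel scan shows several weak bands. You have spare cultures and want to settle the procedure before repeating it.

Keep using the probe directly from stock, and add a competition control.

There is a known problem with this reagent when scarce proteases are labelled in detergent extracts. Standard Cy5-DCG-04 is an ethyl ester, which an extract may not hydrolyse efficiently, and most of the bands it produces there can be nonspecific. The remedy in that case is to convert it to the free acid beforehand, with one hour in 10 mM NaOH and 10% DMSO.

Your probe, however, went onto living cells. The ester helps it cross membranes, and cellular esterases then remove the ester for you. Hydrolysing it in advance would be likely to reduce uptake. Proceed as follows.

1. Prepare matched cultures at the same density.
2. Pretreat half for 30 minutes with an inhibitor that enters cells, such as ALLN or E-64d, starting at 10 µM. Give the others the same amount of solvent.
3. Add untreated probe to both sets. A reasonable starting point is 1 µM for one hour, under normal culture conditions and away from light.
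4. Wash off the free probe, then lyse the cells straight into hot reducing SDS sample buffer so that labelling stops.
5. Run equal amounts of protein side by side and scan for Cy5. Stain for total protein afterwards to confirm the loading.
6. Count only the bands that weaken or disappear with inhibitor. Some background is possible even in live cells, so fluorescence alone does not establish that a band is a protease.
7. If the competed bands remain faint, try several labelling times and keep the one with the best ratio of competed signal to background. Simply adding more probe may brighten the background too.

Report the result as a number of inhibitor-sensitive bands, since one protease can appear in more than one processed form.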